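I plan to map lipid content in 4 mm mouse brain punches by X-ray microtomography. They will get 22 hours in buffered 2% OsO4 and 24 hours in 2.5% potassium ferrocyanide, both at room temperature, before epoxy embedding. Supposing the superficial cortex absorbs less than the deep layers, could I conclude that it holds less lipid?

Your layers lie at different distances from the solution, and a second bath follows the stain. Any treatment working inward acts longest on the outside, so if it removes stain, position can masquerade as composition.

Ferrocyanide can strip osmium from the surface inward. Your superficial cortex could therefore look lipid-poor simply because it was exposed first. Cutting the bath short can leave gradients too, while greatly prolonging it can disintegrate tissue. Labs disagree on the safe limit, although 17–22 hours followed by more osmium can stain 2 mm blocks well.

For the lipid map, leave ferrocyanide out. If other punches need it for membrane contrast, adopt a complete protocol validated for your punches, or compare 90 minutes with 6, 12, 18 and 24 hours, keeping later steps identical. Examine edge and core by electron microscopy, and choose the shortest bath that gives adequate central contrast without a pale rim.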